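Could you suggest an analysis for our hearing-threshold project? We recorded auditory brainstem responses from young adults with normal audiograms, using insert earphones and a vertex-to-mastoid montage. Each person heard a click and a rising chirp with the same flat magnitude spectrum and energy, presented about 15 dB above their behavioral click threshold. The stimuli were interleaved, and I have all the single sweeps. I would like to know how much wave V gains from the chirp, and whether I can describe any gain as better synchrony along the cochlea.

Most people would first compare the two broadband wave-V amplitudes and attribute the gain to compensation of cochlear delay. For your recordings, that is the right approach.

That reading becomes incomplete at high levels, around 90 dB peak-equivalent SPL. Intense low frequencies then excite the cochlear base as well as their own place. A chirp separates this off-frequency drive in time from the base's on-frequency drive, which probably explains why basal contributions shrink. A pink spectrum deepens the loss without raising the percentage apical gain, so it yields less chirp benefit than white, even for wave V. In those conditions, you would need highpass masking with both stimuli to separate gains from losses.

Your stimuli, however, were only about 15 dB above threshold in normal ears. Excitation at that level stays close to each frequency's own place, leaving no appreciable low-frequency drive at the base to stagger. You can proceed without extra masking sessions.

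1. Filter both conditions identically and apply the same artifact rejection rule.
2. Average equal numbers of sweeps per stimulus for each listener. Also average odd and even sweeps separately to confirm that the response repeats.
3. Locate wave V in each average. Expect it to be late at this level, and remember that its chirp latency depends on where you define time zero.
4. Measure from the peak to the following trough, using one rule throughout. Check that residual noise is similar between conditions, because noise inflates small peaks.
5. Calculate 100 × (chirp − click)/click from the group mean amplitudes.
6. Resample listeners with replacement, keeping each person's pair together, to obtain a 95% confidence interval.

If the interval lies above zero, report a chirp benefit consistent with improved synchrony across cochlear regions. State the presentation level, since the figure applies to near-threshold testing.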